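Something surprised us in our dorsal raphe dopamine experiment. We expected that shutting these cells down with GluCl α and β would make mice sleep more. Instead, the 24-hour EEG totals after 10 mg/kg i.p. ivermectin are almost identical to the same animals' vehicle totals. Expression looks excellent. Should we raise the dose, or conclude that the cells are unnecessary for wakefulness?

Neither is justified, and your next dose should be lower. By itself, 10 mg/kg ivermectin can add wakefulness and cut NREM and REM, potentially canceling the sleepiness you expected.

Aim for 5 mg/kg, bearing in mind that 2.5 mg/kg may be too weak. This small window is provisional, so test it locally. Make surgery-matched mice carrying β alone, which yields no functional channel, and compare a baseline day with at least 48 hours after dosing. Every state should hold steady, with confidence limits tighter than your expected effect. In mice with both subunits, look for reduced c-Fos in tyrosine hydroxylase-positive cells on day two.

Once the dose passes, run vehicle and then ivermectin in both groups at the same circadian hour. Extend recording to four days and analyze each day's light and dark periods apart, because your first-day totals could miss a delayed nocturnal effect. Measure silencing as the drug-minus-vehicle response with both subunits minus that with β alone, and assess it through the group × treatment interaction.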